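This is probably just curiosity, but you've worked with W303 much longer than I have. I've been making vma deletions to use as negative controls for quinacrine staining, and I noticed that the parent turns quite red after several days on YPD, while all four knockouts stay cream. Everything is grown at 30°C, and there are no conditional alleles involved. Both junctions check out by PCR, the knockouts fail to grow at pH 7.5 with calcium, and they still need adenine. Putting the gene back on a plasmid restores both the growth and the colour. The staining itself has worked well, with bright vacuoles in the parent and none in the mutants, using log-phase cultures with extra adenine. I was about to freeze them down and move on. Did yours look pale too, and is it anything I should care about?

Pale colonies are expected for vma deletions in an ade2 background such as W303, so go ahead and freeze them.

The parent carries ade2-1, which blocks purine synthesis. Once the adenine in YPD runs low, an intermediate builds up and is transported into the vacuole, where it forms the red pigment. Normal colour development depends on a functional, acidic vacuole, so V-ATPase mutants stay cream while still requiring adenine.

Your checks already cover the alternatives. The adenine requirement rules out reversion of ade2-1, and getting the colour back with the plasmid shows that the deletion is responsible, rather than a petite or a second mutation earlier in the adenine pathway.

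A few things will help when you use them again:

1. Freeze fresh cultures in 15 to 20% glycerol at -80°C. Keep at least two independent isolates, and go back to the stocks regularly, since vma mutants keep poorly on old plates.
2. Grow them in YPD buffered to pH 5 to 5.5 if they are sluggish, treating the parent the same way. The quinacrine incubation itself still needs to be at about pH 7.5 for the dye to enter.
3. Keep using log-phase cells with extra adenine, because the ade2 pigment fluoresces in the vacuole and can be mistaken for staining.
4. Avoid relying on red and white colour for sectoring assays or spotting petites in these strains. Glycerol plates can mislead too, because vma mutants often grow poorly on nonfermentable carbon sources.

Put "cream on YPD, still requires adenine" in the strain record so that the next person doesn't think they have the wrong tube.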